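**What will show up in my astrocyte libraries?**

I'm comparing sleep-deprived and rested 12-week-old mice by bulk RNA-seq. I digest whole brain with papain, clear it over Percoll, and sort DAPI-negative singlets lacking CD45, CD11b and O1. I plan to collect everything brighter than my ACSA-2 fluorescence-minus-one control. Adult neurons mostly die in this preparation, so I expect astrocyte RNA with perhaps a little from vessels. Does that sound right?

**Best answer**

Expect neuronal RNA as well as endothelial RNA. Your gate spans bright astrocytes and an ACSA-2-intermediate population that brings in both signals, and none of your exclusion antibodies targets either source. Neurons need not survive to contribute, because a fragment without a nucleus can carry RNA and pass as a DAPI-negative singlet. Whether fragments or whole cells are responsible is unsettled.

Keep your exclusions and change the last gate:

1. Split the positive events into high and intermediate populations.
2. View each on forward versus side scatter, and use their different profiles to position the boundary.
3. On spare tissue, collect high-only, combined and unsorted samples. Run qPCR for Aldh1l1, Snap25, Syt1, Pecam1 and Tie1.
4. Raise the boundary if the neuronal or endothelial markers are poorly depleted.
5. Sort only the high population, with identical criteria for both sleep conditions.

Both unwanted signals should then be very low, even without CD31 exclusion. The supporting evidence covers few markers and gives no general contamination percentage, so let your pilot tell you the size. You may also lose some truly dim astrocytes.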